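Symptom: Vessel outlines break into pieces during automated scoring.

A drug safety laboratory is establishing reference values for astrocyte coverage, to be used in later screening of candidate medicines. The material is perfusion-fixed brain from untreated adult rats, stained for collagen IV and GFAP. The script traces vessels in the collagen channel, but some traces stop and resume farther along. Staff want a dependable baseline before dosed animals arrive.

The natural first move is to lower the threshold, close the gaps or add pepsin. Image processing cannot restore long unstained lengths, however, and breaks can persist after pepsin at 1 mg/ml for 50 minutes at 37 °C.

Overlay GFAP instead. Even normal rat vessels often lack collagen IV signal where astrocyte wrapping is densest, so the baseline would omit its highest values. This is not widely documented, and the overlay helps show whether it affects your material. Do not bridge breaks with GFAP, because the measured signal would then define its own denominator.

1. Introduce a separate vascular label and confirm that it survives processing and spans the breaks. Tomato lectin can give incomplete labeling in mice.
2. Compare GFAP with routinely fixed tissue, especially if using fluorescent gelatin, which can reduce the stained area in mice.
3. Trace only the new label, and score the percentage of its surface within a constant contact distance of GFAP.
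4. Score the collagen-positive subset too. Repeat this comparison in dosed animals, since the error may differ with treatment.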